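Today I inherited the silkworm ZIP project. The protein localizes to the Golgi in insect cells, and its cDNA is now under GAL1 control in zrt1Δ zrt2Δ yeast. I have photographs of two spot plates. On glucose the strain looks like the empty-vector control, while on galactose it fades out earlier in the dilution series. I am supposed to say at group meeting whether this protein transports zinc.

For now my answer is "unresolved." I am tempted to blame expression burden or a drained Golgi, but this ZIP would send zinc into the cytosol, and that can apparently harm even an uptake mutant.

My first plate will therefore be galactose with 20 µM TPEN, beside plain galactose, with both strains on each. TPEN enters cells, whereas EDTA mainly acts outside. I will lower the dose if the vector struggles. The ZIP strain itself must grow better, because inhibiting the control also narrows the gap. Removing zinc should not cure a general burden, so rescue would be consistent with zinc transport into the cytosol.

A 3 mM ZnCl₂ plate comes second, since worse growth could just be two stresses adding up. Rescue there would suggest organelle depletion, and no response to either treatment would leave the question open.

This reasoning rests on one transporter, so I will check that ZRT1 promoter-luciferase and alkaline phosphatase activity both fall against the vector. Low phosphatase alone would not show that depletion limits growth.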